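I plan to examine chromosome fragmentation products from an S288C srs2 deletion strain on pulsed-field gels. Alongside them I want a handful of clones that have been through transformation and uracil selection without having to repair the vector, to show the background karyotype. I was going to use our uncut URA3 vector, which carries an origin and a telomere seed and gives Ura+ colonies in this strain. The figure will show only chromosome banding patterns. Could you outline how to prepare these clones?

Your circle suits this job. The known trouble with such a plasmid arises in S288C pif1-m2, where it can give no transformants although no repair is required. That wrecks an efficiency calculation with the circle's colony count as its denominator, so comparisons involving pif1-m2 use seed-free pRS416 in every strain, wild type included. Your circle does transform the srs2 strain, and you only need clones from it. Even a modest yield would serve, because the count enters no ratio.

Divide one batch of competent srs2 cells between the uncut circle and the linearized vector, and select both on plates lacking uracil. Pick several independent colonies from the circle plate and streak them to single colonies. Grow them under selection to maintain the plasmid, then prepare agarose plugs just as you do for the fragmentation clones.

Run both sets on the same gel with the untransformed srs2 parent. The circle clones will show the banding pattern of cells that experienced the same handling without repairing the vector. Go ahead with the plasmid you have.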